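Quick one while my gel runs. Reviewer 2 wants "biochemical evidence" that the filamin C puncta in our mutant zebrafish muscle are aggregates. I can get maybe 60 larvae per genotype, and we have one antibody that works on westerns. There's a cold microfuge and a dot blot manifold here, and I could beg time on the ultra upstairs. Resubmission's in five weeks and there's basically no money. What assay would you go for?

I'd do a fractionation and western with your proven antibody, and beg the ultra time for harsher washes. Filamin C binds actin, so a mild pellet may mostly reflect normal Z-disc protein, and its signal could even fall in mutants with aggregates.

1. Pilot on spare wild types to check how few larvae give a band. Adjust step 5, which may need tuning for muscle, until actin disappears but a known aggregate (perhaps borrowed polyQ lysate) remains.
2. Split each genotype into three pools of 20, ideally from separate clutches. Deyolk if much yolk remains, and snap freeze.
3. Homogenize each pool thoroughly in 80 µL of 50 mM Tris pH 7.5, 150 mM NaCl, 1% Triton X-100, 5 mM EDTA and protease inhibitors. Leave on ice for 30 minutes and save 15 µL as input.
4. Spin at 16,000 × g for 20 minutes at 4 °C. Keep the supernatant and wash the pellet once, saving a quarter. Point the hinge outward so you know where an invisible pellet sits.
5. Wash the rest in 1.6 M sucrose with 0.5% Triton, then 1 M NaCl (overnight, with DNase I, magnesium and calcium), then 0.5% sarkosyl. Do each twice in cold buffer, spinning at 130,000 × g for 45 minutes.
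6. Dissolve each pellet in 30 µL of 8 M urea, 2% SDS and 50 mM DTT at room temperature, without boiling.
7. Load matched larval equivalents on a 6% or Tris-acetate gel and wet transfer overnight, since filamin C is about 290 kDa. Keep the wells attached to catch trapped material.
8. Report the proportion in each pellet, with a total protein stain for loading and GAPDH for soluble carryover.

Check first that the mutant protein retains your antibody's epitope, especially if it's truncated. A reproducible gain in the actin-free pellet plus your images supports "detergent-insoluble filamin C, consistent with aggregation".

If nothing shifts, take the supernatants upstairs for an hour at 100,000 × g to catch smaller assemblies. Check the washes too, since they can strip real aggregates. A filter trap on 0.2 µm cellulose acetate is a useful extra if you have spare lysate, but it detects only large, SDS-resistant material, so a negative won't settle anything. Set up the crosses now to leave time for a repeat.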